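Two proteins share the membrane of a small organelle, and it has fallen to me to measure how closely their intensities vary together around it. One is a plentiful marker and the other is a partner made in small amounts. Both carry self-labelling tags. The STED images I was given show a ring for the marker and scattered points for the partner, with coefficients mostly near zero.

Reporting these proteins as unrelated would mistake sparse detection for biology. The partner's points reveal its location, but chance dominates its STED profile and weakens any correlation. I will give the marker Halo, which usually labels better than SNAP, and trace it by STED. I will measure the partner as a GFP fusion in confocal mode and correlate along that trace, accepting confocal resolution. The support for this is observed signal quality rather than a measured bias, so I will pilot it where expression is lowest.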